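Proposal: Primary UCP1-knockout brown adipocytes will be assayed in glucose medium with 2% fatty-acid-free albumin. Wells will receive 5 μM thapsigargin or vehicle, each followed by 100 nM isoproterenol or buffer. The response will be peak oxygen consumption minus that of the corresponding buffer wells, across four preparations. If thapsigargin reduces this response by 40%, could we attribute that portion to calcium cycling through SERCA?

Review: Each arm has its own reference, and one of those references receives the treatment under test. Such matching looks rigorous, but if the control responds on its own account, its response is carried into the corrected result. In mapping protein binding on yeast DNA, signal is often divided by that of a free DNA-cutting enzyme. A mutation that increases this control makes binding seem to vanish when it is still there.

The vulnerable control here is the thapsigargin-plus-buffer group. The drug can raise resting respiration in these adipocytes while leaving their stimulated peak as it was. You would then subtract a larger number from the same peak, and could obtain the whole 40% with no fall in stimulated respiration. The attribution to calcium cycling would not follow.

Please measure three levels in each well: untreated (B), after about an hour of drug or vehicle (D), and at the isoproterenol peak (P). Show the full traces and report D − B, P − D and P − B. A reduction confined to P − D is explained by the baseline shift. Propose SERCA dependence only if P − B also falls relative to vehicle and toxicity has been excluded.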